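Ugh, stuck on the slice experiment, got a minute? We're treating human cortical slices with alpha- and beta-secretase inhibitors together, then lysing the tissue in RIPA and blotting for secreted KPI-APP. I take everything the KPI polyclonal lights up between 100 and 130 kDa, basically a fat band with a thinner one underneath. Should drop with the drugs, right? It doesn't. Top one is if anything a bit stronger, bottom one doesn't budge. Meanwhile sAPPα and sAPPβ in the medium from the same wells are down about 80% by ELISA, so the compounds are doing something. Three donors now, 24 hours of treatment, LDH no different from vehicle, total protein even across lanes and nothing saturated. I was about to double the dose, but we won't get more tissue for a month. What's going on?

Don't double the dose. You're almost certainly measuring full-length APP, which RIPA extracts and the KPI antibody can't tell from secreted APP. The top band is probably mostly mature APP, building up because it isn't being cleaved. The bottom one may be immature APP, upstream of the secretases, or APLP2, which also has a KPI domain. The secreted material is mostly in the medium, where your 80% drop shows the drugs worked.

You can check this without new tissue:

1. Reprobe the lysates with an APP C-terminal antibody such as Y188. Matching bands support full-length APP. Quantify the top band alone as APP-KPI, and record the bottom one separately as unidentified.
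2. Blot the saved medium for KPI, loading volumes matched to slice protein. Concentrate it about tenfold on a 30 kDa filter if needed, and include unused medium as a blank. Measure only the band that lines up with the upper sAPPα band. This is where you should see the drop, which your ELISAs can't assign to KPI forms.
3. If the medium is faint or full of albumin, immunoprecipitate with anti-KPI and blot for sAPPα and sAPPβ.

If a lysate band lacks the C-terminus, check for cross-reaction with APLP2. Next month, keep the same dose and make medium your main readout, changing it a few hours into treatment to clear sAPP made before the drugs took hold.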